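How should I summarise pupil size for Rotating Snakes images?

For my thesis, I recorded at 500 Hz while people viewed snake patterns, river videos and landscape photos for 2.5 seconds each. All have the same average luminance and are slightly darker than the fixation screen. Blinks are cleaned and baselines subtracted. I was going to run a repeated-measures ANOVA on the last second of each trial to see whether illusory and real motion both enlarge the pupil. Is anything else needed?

Average the full 0-2.5 s for every condition before running that ANOVA. The beginning holds more than a light reflex: from around 350-500 ms, pupils may shrink to illusions while continuing to widen to videos and photos. By your final second they may have rebounded, and you could report "both dilate" for responses that initially went in opposite directions.

Next, regress diameter on time over about 400-650 ms for each person and category, then compare the slopes within people. A downward slope reveals a dip even if the overall mean is zero. Those times have had little independent checking, so verify the divergence with a pilot on your screen. Put the complete curves in your thesis and note whether removing the first second changes your answer.

Perception may contribute to the dip, but equal luminance does not prove that. Test snakes with their segments reordered to stop the apparent rotation, keeping contrast and spatial frequency close. Also collect ratings afterwards and compare those who saw a given image move with those who did not, after checking gaze stability.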